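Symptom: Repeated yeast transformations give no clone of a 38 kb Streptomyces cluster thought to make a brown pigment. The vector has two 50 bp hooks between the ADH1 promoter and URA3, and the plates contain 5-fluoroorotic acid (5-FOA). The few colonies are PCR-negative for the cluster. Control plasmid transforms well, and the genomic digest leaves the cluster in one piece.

Likely cause: The hooks recombine too rarely, and their position accepts only about 130 bp.

Remedy: Amplify roughly 1 kb from each cluster boundary, within the restriction fragment. Keeping genomic orientation, rebuild as left arm, promoter, unique cut site, URA3, right arm. Linearize at that site. Retain 5-FOA alongside selection for the backbone marker, because long arms alone give mostly empty vector. Reclosure restores URA3 and kills the cell, whereas capture removes the cassette.

Check: Experience with this fix is limited, so verify both ends and the middle by PCR.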